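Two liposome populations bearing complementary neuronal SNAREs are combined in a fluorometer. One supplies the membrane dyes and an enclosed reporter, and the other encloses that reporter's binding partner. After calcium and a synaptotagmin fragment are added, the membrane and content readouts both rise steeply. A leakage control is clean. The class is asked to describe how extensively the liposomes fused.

A hasty answer would mistake a large signal for extensive fusion, although exchanging the probes might make it much smaller.

**1. Why is the leakage control insufficient?** It cannot detect dependence on which population holds each probe.

**2. Which experiment can?** Move every probe to the opposite population, match size, lipid concentration, protein incorporation and probe spectra, and run both versions together across independent preparations.

**3. What may be reported?** Give both results. If they diverge beyond preparation variability, neither they nor their average quantify fusion. If they agree, calibrate before quoting an extent.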